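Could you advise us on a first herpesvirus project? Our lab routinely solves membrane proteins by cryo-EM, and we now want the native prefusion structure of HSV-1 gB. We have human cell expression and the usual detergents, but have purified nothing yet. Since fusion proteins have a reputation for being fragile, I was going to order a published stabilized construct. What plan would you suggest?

Begin with unmodified gB, residues 31–904, following a signal peptide and affinity tag. Solubilized in DDM/CHS at pH 8, most of it should remain closed.

Published designs containing H516P give an open, primed intermediate instead. The proline favors a kink in the central helix, which must be straight for closure as well as for the postfusion fold.

Should the mixture prove limiting, add only the S392C/A527C disulfide to hold the closed geometry. Supporting evidence is still sparse, so sort your particles in 3D and look for unkinked helices beneath a sealed apex.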